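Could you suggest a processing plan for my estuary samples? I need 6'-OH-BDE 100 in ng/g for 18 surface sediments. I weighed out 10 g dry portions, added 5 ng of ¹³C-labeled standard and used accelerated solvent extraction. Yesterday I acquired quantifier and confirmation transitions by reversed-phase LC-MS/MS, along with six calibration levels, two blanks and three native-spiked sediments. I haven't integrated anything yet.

Plan on integrating two peaks per channel. Your analyte and its label each form an unidentified OH-pentaBDE that comes off the column a little sooner. Your extraction increases this conversion, so copying the calibrants' window would discard signal and risk false negatives.

1. Overlay a spiked sediment and a calibrant to measure the gap between product and parent.
2. Follow that pair in the labeled trace of every run, allowing for matrix shifts.
3. Inspect both native positions. Require a matching labeled peak and the confirmation transition, and leave other peaks out.
4. Add the two areas in each channel, then take native over labeled to get R. Treat calibrants and blanks likewise.
5. Fit R = a × concentration ratio + b. With your amounts, C = 0.5 × (R − b)/a ng/g.

Adding areas presumes similar responses, which has not been verified, so mark results based solely on product. Different product shares between channels suggest unequal conversion, an impure standard or a coeluting isomer. Report summed-area recoveries, including your three spikes, as corrected results can still be low by almost half.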